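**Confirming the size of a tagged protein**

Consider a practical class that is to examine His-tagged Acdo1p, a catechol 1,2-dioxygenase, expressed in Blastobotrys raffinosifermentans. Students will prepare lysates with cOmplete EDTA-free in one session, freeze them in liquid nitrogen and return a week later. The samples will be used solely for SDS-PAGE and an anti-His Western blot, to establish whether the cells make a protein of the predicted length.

Protect the polypeptide from proteases by lysing the cells cold, with the cocktail already in the buffer. Clarify the extract, measure its protein concentration, snap-freeze aliquots and hold them at -80°C.

This handling would be a serious mistake if the class were measuring catechol cleavage. The cocktail can suppress almost all Acdo1p activity, and freezing in liquid nitrogen eliminates it, so rate measurements call for freshly made lysate that has met neither. A denaturing gel, however, unfolds the protein deliberately, and the antibody recognizes the tag whether or not the enzyme was active. Neither readout depends on catalysis.

In the second session, thaw an aliquot on ice and heat it in reducing SDS sample buffer. Load equal amounts of expression and empty-vector lysate beside size markers, then separate, transfer and probe. A band of the expected mass that is absent from the control supports production of the full-length protein, although it says nothing about activity. For this exercise, keep both the cocktail and the freezing step.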